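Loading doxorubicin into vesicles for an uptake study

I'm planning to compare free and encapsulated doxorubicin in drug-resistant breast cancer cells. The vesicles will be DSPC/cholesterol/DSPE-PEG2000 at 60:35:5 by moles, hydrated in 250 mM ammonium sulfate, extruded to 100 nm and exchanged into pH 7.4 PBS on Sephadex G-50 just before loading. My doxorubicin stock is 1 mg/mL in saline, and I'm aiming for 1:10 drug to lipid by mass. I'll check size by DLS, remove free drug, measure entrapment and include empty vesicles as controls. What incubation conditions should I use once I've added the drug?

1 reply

The temperature is mostly set by your lipid. DSPC melts at about 55 °C, and although 35% cholesterol largely smears out that transition, the bilayer is still tight at room temperature or 37 °C. Neutral doxorubicin crosses much faster around 60 °C, so the question is whether everything else lasts long enough at that temperature.

The gradient gets spent as you load, since each drug molecule trapped costs roughly one ammonium ion. Your ratio works out to about 0.13 moles of drug per mole of lipid. With a trapped volume of around 1.5 to 2 litres per mole, complete uptake means 65 to 90 mM drug inside, against 500 mM starting ammonium. That leaves plenty in reserve. Sulfate barely crosses even a warm bilayer, and exchanging just before loading gives the gradient little time to run down.

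The escaping ammonia ends up in the outside buffer, but even your undiluted stock is under 2 mM drug, so the amount exchanged is small. Ordinary PBS will keep the pH in a workable range, including after dilution with an equal volume of saline stock.

Doxorubicin itself can degrade and aggregate in warm, neutral phosphate, which would matter over many hours. Here, though, most of it should leave the PBS within the first ten minutes or so. Once inside, it sits in an acidic compartment as a poorly soluble sulfate salt, where it is considerably more stable. Cooling then tightens the membrane around it, so there is no reason to change buffers.

I'd warm the vesicles and drug to 60 °C, combine them and hold for 30 minutes in a capped tube with occasional gentle mixing. Then cool to room temperature and remove the free drug as planned. I'm quite confident this will give you around 90% entrapment or better, with little change in size.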